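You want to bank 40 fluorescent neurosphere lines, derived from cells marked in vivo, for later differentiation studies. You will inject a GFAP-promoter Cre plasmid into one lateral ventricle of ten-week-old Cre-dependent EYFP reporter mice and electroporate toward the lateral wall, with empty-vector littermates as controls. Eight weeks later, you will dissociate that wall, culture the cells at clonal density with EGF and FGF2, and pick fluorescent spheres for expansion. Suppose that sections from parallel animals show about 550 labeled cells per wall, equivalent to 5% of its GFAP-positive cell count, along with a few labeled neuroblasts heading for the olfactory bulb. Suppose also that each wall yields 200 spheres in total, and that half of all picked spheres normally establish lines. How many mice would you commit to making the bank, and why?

Five percent of 200 spheres is ten, which would give five lines per mouse and a bank from eight mice. That arithmetic holds only if the labeled cells contribute to spheres as readily as the wall's GFAP-positive cells do overall. So which cells am I labeling?

Plasmid loss over eight weeks does not worry me, because recombination is permanent and descendants inherit it. Empty-vector littermates will reveal reporter leak and autofluorescence, but they cannot identify the cells that received Cre. Plasmid in the ventricle meets a surface made mostly of ependymal cells, while stem cells reach it only through small apical contacts. A little GFAP-promoter activity from many plasmid copies could mark an ependymal cell for life, and differentiated astrocytes could be marked too. Spheres, however, come mainly from activated stem cells and transit-amplifying progenitors. Even a true stem cell seldom makes one while quiescent.

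The labeled neuroblasts show that I reached some neurogenic cells. But an active stem cell produces many descendants, so if a good share of those 550 cells belonged to active lineages, I would expect a substantial stream. Seeing only a few fits better with a label that sits mostly in nondividing cells. The 5% is a ratio of two counts, and the labeled share of sphere-forming cells could be far lower.

That would change the project considerably. Each wall offers about 100 potential lines, so I would need 40 mice if 1% of spheres were fluorescent and 200 if only 0.2% were. Eight mice could leave me with one or two lines after two months.

I expect a yield well below ten fluorescent spheres per wall, though I cannot say how far below. I would therefore commit only four mice now, take them through the full protocol, and count fluorescent spheres among the roughly 800 produced, keeping any lines. About 40 would justify four more mice. If I found only a handful, I would change the labeling method before spending more animals.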